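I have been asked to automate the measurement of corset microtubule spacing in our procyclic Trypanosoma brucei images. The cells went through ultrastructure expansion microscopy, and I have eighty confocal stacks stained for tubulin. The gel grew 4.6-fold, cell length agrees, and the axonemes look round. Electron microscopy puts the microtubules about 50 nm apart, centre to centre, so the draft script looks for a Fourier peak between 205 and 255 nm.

None of those size checks measures the corset itself. Structures in one cell can expand differently, and this corset typically shows a period near 300 nm, apparently sixfold, even with round axonemes. The draft would miss it.

I will first Fourier-transform about ten flat patches, searching perpendicular to the microtubules over 0.8–2 times the predicted 230 nm, roughly 185–460 nm. Inverse-transforming the dominant band should reproduce the stripes, and removing it should largely erase them. Then I will centre the window on the measured mean, wide enough to cover the variation between patches.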